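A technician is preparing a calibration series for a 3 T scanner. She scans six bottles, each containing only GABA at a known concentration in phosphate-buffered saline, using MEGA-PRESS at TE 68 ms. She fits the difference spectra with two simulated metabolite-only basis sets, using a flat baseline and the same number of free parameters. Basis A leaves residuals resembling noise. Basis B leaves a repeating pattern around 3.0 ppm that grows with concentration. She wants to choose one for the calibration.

**1. What is the usual way to choose, and when does it mislead?**

One normally takes the fit with the smaller, less structured residual. This can fail in brain spectra, where macromolecules contribute roughly half the edited 3.0 ppm peak and a feature of uncertain origin sits at 3.2 ppm. Given only metabolites to work with, the software may widen GABA across both. The residual then looks excellent, although the estimate is probably too high and follows individual differences less faithfully.

**2. Could that explain why basis A looks better?**

No. The bottles hold only GABA in buffered saline, so there are no macromolecules or neighbouring tissue signals for the component to absorb. The entire edited peak at 3.0 ppm belongs to GABA, and a metabolite-only basis is a complete description of it. Both models also have equal freedom, so A has not gained its advantage through extra flexibility. A leftover pattern that scales with concentration suggests that B has the GABA multiplet shape wrong, perhaps because its simulated timings or pulses do not match the sequence.

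**3. How should she complete the calibration?**

She should compare residuals in the ordinary way and proceed with A.

First, she confirms that both fits used the same frequency alignment, phasing and fitting range. Second, she divides the root-mean-square residual around 3.0 ppm by the noise standard deviation from a signal-free region of each spectrum. A ratio near one, without recurring structure, indicates an adequate fit. Third, she regresses the GABA amplitudes from A on the prepared concentrations, with consistent signal scaling across bottles, and checks for a straight line with an intercept near zero. Finally, she records the slope, bottle temperature and fit settings for future sessions.

She has no reason to add a macromolecule component, which could only take away signal that really is GABA.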